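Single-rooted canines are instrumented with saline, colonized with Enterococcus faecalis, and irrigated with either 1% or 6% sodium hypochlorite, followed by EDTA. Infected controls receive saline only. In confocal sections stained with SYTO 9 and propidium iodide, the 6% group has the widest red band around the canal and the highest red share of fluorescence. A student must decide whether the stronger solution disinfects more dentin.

**1. What would be wrong with concluding at once that 6% kills more?**

It could mistake tissue damage for disinfection. After hypochlorite, and especially with EDTA, even sterile dentin can show a red band that dims with depth. Killing may be overstated in both groups, possibly unequally.

**2. Which controls would reveal this?**

The student needs uninfected canines, also prepared without hypochlorite, treated with each concentration plus EDTA and imaged at identical settings, depths and levels. Saline controls lack the erosion. Since the evidence comes from a single group, the background has to be measured locally.

**3. How should the concentrations then be compared?**

Score magnified bacterial signal within tubules, excluding stained walls and intervening matrix, and verify that uninfected canines yield virtually no killing. At matching root levels, measure the dead zone minus the lumen. Split each section into 16 equal sectors and calculate the share of evaluable ones retaining green bacteria within the irrigant's reach. Present these exploratory measures together. If bacteria and matrix are inseparable, declare the fluorescence confounded and let culture decide.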